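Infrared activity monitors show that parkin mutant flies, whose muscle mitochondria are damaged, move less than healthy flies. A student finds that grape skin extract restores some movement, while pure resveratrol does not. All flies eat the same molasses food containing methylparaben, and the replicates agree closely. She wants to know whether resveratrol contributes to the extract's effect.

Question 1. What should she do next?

Answer. She should test plain food, resveratrol and extract with and without methylparaben, in mutants and healthy flies, at unchanged doses.

Question 2. Why is the successful extract an insufficient control?

Answer. Methylparaben can harm mitochondria. Together with mild toxicity peculiar to the pure preparation, it could erase resveratrol's benefit while the extract still works.

Question 3. What would reveal this?

Answer. Resveratrol's advantage over matching plain food would grow when the preservative is omitted. She must check, because the existing evidence concerns only survival in one mutant.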